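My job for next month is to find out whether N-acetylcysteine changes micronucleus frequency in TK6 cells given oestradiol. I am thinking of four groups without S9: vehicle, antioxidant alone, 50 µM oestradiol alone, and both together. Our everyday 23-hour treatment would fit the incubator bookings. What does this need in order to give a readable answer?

I need an increase before I can see it reduced, and 23 hours won't give me one. Oestradiol is negative in TK6 at that point, as it is at 4 hours, whereas 48 hours is positive from 40 µM up. I could wrongly dismiss the antioxidant.

I'll need spare cultures without cytochalasin B to confirm that relative population doubling stays over roughly 50%, including with the combination. I'm rebooking the incubator so that all four groups get 48 hours of treatment, a wash, and 23 hours in cytochalasin B at 4.5 µg/ml.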